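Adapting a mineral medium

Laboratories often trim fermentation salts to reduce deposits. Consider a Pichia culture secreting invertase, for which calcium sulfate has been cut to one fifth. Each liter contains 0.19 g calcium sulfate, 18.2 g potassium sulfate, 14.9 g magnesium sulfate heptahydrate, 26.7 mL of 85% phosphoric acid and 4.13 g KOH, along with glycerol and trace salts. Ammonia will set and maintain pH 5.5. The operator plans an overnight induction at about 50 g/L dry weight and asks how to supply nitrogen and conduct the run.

When a recipe is reduced, first identify which ingredients have changed. Nitrogen becomes a concern when the whole basal mixture, including phosphoric acid, is cut to one fifth. Less ammonia is then required to reach the set point, and the starting ammonium falls to around 70 mM. Such a medium should receive about 5 g/L ammonium chloride before inoculation, because proteolysis can begin abruptly and eliminate the product between daily samples. That precaution comes from practical experience, and its mechanism has not been established.

In this example, the acid remains at its standard 26.7 mL per liter. Between pH 5.5 and 6, the reserve can be estimated with all terms in mM:

Ammonium ≈ 1.1 × phosphoric acid − KOH + ammonium from added salts.

The acid is about 390 mM and the KOH about 74 mM, giving roughly 350 mM ammonium. This is the normal full-strength reserve. Lowering calcium sulfate has removed none of it, and ammonium chloride would raise the conductivity needlessly. The conventional procedure is therefore appropriate.

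1. Prepare and sterilize the salts and glycerol as listed.
2. After cooling, bring the medium to pH 5.5 with ammonia and add the sterile trace salts.
3. Inoculate, leaving ammonia under automatic control as both base and nitrogen source.
4. When the batch glycerol is exhausted, feed glycerol until the intended biomass is reached, maintaining adequate dissolved oxygen.
5. Change to methanol at a rate suited to the strain, and sample on the normal schedule.
6. Assess the supernatant by activity assay and reducing gel, and harvest according to the yield of intact enzyme.

The operator can proceed with ammonia alone. The calculation would need repeating if a later revision lowered the phosphoric acid or raised the KOH.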